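The aim is to tell from seawater RNA whether a plankton species is photosynthesising or eating. Transcripts are first assigned to species using a reference database, and I read that swapping databases can erase an apparent seasonal switch, probably because genes missing from the reference look silent. Resampling the reads gives no warning.

My note on this is that resampling can't test anything chosen before the resampling began. Now for my own job.

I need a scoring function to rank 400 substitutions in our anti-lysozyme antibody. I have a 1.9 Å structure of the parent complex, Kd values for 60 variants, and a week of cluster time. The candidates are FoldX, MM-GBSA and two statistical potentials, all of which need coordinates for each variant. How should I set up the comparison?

I too must pass my data through a tool before the real test, and whatever it consistently gets wrong will survive any averaging. My database is the model builder, my reads are the replicate models, and my feeding call is the verdict on each score. With one builder, I could confidently discard a score for faults in its input.

FoldX can correlate about twice as well with experiment on Rosetta models as on Modeller ones, despite a common template, minimization, side-chain repair and averaging. That rests on one antibody, and the reason is unproven. Still, I'll be testing builder and score together. Unlike the plankton people, I have measurements that can pick a winner.

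So I'll make about 20 models of each benchmark variant, parent included, in both Rosetta and Modeller, with identical template and minimization. I'll run all four scores on both sets, average per variant and correlate with ΔG = RT ln Kd. Then I'll compare builder–score pairs by bootstrapping over variants, and confirm the best on variants set aside at the start.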